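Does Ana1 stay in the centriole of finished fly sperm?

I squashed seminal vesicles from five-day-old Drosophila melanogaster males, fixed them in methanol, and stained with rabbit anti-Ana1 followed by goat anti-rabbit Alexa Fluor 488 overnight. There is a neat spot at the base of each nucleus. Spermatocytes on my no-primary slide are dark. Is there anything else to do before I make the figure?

Such spots can come from the secondary itself. Most goat and donkey IgG conjugates label the centriolar region of mature fly sperm without any primary, even when spermatocytes stay dark.

Restain with an anti-rabbit alpaca VHH nanobody or chicken IgY secondary. These appear to spare the region, although few have been checked. Apply yours alone to mature sperm, with identical incubation and imaging, and require a blank nuclear base. Your primary is also IgG, so include matched nonimmune rabbit IgG, and confirm any remaining spot with fluorescently tagged Ana1.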